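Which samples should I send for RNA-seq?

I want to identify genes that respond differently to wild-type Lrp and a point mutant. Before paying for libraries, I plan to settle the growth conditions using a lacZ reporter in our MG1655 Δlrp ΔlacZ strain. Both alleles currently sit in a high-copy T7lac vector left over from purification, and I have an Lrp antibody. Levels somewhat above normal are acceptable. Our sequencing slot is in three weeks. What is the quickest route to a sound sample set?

Choose your samples from an IPTG titration of the plasmids you already own. MG1655 has no T7 polymerase, which makes new constructs seem unavoidable, but high-copy T7lac vectors can still deliver tunable, above-native amounts of a regulator in such hosts. Checking could save one of your three weeks.

Grow both transformants in your intended medium with 0, 3, 5, 10, 15, 100 and 1000 µM IPTG. The close spacing matters because the useful range may lie near 10 µM. Harvest at one density and run a western normalized to total protein, with an lrp-positive strain for comparison.

Find the lowest doses that give adequate and equal amounts of the two proteins, and confirm that wild type regulates your reporter. Then sequence replicates of each allele at its chosen dose, plus empty vector at every dose used. Unequal abundance would contaminate your gene list with dosage effects, and uninduced cells cannot stand in for a null.

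There is little evidence on how well this carries across proteins. If your western shows no Lrp or no induction, switch to a promoter that E. coli recognizes.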